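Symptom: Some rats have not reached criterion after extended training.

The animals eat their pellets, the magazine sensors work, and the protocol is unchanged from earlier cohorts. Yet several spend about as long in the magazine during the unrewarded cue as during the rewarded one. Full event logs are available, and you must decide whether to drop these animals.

Likely cause: Dwell time captures only one response style. The most revealing measure varies between rats, cohorts and training stages.

Fix: Rescore everyone's trials for dwell time, entries and cue duration minus entry latency, giving inactive trials zeros. Taking one rat at a time, z-score each measure across both cues and all sessions, then compute first principal component scores, making stronger approach positive. Report these beside all three measures. The composite has had little validation, so check it against individual plots. Declare a nonlearner only when no measure separates the cues.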